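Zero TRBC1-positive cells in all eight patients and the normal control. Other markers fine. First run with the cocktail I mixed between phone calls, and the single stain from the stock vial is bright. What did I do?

You most likely left the TRBC1 out of the cocktail. The normal control should have a clear positive population, and the bright single stain shows that the stock works.

Stain the control with the cocktail, with and without the usual dose of stock TRBC1. If positives appear, remake the mix and restain all eight patients, moving each vial to a second rack as you add it.

If it's still blank, view that channel uncompensated to check for a channel or compensation error. Failing that, your CD3 antibody may be blocking it, so add TRBC1 ten minutes before the rest or try another CD3 clone.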